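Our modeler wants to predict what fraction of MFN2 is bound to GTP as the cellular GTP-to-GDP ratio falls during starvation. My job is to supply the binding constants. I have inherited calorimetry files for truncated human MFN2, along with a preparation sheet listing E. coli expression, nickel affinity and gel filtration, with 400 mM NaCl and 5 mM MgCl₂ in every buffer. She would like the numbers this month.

Fitting these curves assumes vacant sites, yet MFN2 prepared this way is mostly dimer still holding nucleotide from E. coli. Any resulting error would pass straight into her predictions.

I should repeat the titrations on a new batch. Lysis and the nickel column need 1 M NaCl, dialysis needs 800 mM, and all three must be magnesium-free to let the nucleotide leave. I'll bring in 5 mM MgCl₂ and 150 mM KCl at gel filtration. Calorimetry can start when light scattering shows monomer and HPLC of denatured protein finds neither GDP nor GTP.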